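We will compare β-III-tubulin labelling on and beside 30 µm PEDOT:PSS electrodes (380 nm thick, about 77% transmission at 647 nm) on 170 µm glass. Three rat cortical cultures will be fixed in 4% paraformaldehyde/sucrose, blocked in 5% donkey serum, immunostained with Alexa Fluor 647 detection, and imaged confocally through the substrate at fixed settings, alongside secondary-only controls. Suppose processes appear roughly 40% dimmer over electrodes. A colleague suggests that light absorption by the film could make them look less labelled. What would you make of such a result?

I first trace the light path. Imaging through the substrate means the excitation crosses the film on its way in, and the fluorescence crosses it again on its way out. Taking transmission near 670 nm as similar to that at 647 nm, I get 0.77 × 0.77, or about 0.59. Identically labelled processes would therefore look roughly 41% dimmer over an electrode, which is essentially the whole supposed effect. Fixed settings preserve that loss, and secondary-only controls measure background, so neither corrects it.

I also wonder about quenching by the polymer, but that acts over roughly ten nanometres, and most of the dye in a process lies farther away. It is unlikely to add much.

I think your colleague is right, and I would not read this result as reduced β-III-tubulin or poorer labelling. Dividing the background-subtracted electrode signal by about 0.59 should bring it close to the neighbouring value. To look for any small remaining difference, I would measure the actual attenuation with far-red beads on and beside the electrodes using the same objective, or image from the cell side so that the light avoids the film.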